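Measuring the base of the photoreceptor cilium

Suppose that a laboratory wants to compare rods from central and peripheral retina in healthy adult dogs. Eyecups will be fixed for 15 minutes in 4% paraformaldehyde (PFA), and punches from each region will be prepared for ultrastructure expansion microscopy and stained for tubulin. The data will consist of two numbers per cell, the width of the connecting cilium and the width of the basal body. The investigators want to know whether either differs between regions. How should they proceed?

The choice of fixation depends on which part of the photoreceptor is to be measured. In adult dog retina, a 15-minute fixation leaves the outer segments badly damaged and unevenly swollen after expansion. Work on their shape calls for 3 hours in 4% PFA and another 24 hours in 2% PFA, completed before the retina is punched or peeled.

This investigation, however, records only connecting cilium and basal body widths. Both are comparable after short and long fixation, so the extra day would bring no benefit to either measurement. The ordinary procedure is appropriate.

1. Fix each eyecup in 4% PFA for 15 minutes and rinse it in buffer, keeping the timing the same for every eye.
2. Cut 5 mm punches at matched central and peripheral positions, and record the animal and region for each.
3. Peel the retina away from the pigment epithelium.
4. Carry out the usual anchoring and gel embedding, processing both regions from an animal together.
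5. Denature the gels. Ninety minutes at 95°C is a workable setting.
6. Stain for tubulin and expand fully in water. Expect roughly fourfold enlargement, but determine the factor for each gel from its dimensions before and after expansion.
7. Image cilia that lie in the focal plane. With the region labels concealed, measure each width at a consistent position, perpendicular to the long axis.
8. Divide each width by the expansion factor of its gel. Average by region within each dog, and compare the paired averages across dogs.

Any outer segments visible in these preparations are likely to look distorted. Their appearance does not invalidate the two widths, although the images should not be reused to describe outer segment form. For the regional comparison as posed, the laboratory should keep its 15-minute fixation.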